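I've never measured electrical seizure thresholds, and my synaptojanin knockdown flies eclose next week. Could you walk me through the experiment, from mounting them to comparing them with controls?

The usual approach is to shock the brain with a brief train while recording from the dorsal longitudinal flight muscle (DLM). Plan on two starting voltages, because subthreshold trains may suppress later seizures despite rests, particularly in endocytic knockdowns. Practice this week on wild types and a bang-sensitive strain, which needs 1 V steps from 1 V.

1. Collect knockdowns, driver-only and RNAi-only controls reared together. Test one sex at three to five days old, aiming for 20 per genotype per starting voltage (enough for large effects only), coded and interleaved.
2. Mount each fly in soft wax with its head and thorax secure and spiracles clear. Use an aspirator, or allow an hour after CO2.
3. Insert two sharpened tungsten stimulating electrodes through the eyes into the brain, a ground in the abdomen, and a recording electrode just through the dorsal thorax into the DLM.
4. Give single 0.2 ms pulses to find the giant fiber threshold. Expect a response at a few volts with a latency near 1.4 ms, and reposition if it's absent.
5. Deliver a 300 ms train of 0.5 ms pulses at 200 Hz. A seizure appears as a high-frequency discharge, then failure of the giant fiber response, usually followed by a second discharge. Monitor failure and recovery with single pulses every two seconds.
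6. Randomly start half of each genotype at 5 V and half comfortably above the typical threshold. Rise in 5 V steps to the same ceiling, five minutes apart, stopping at the first seizure. Wild types often seize around 30 V, but set your range from the practice flies.
7. Compare the fractions seizing between genotypes within each schedule using Fisher's exact test. Resistance under both supports lower susceptibility, while resistance only with the low start suggests protection by earlier trains. Report thresholds for low-start responders separately. Use a log-rank test, censoring nonseizers at the ceiling, only if each genotype's fractions agree across schedules.

With plenty of flies, giving each a single train and fitting seizure probability against voltage avoids effects of repeated shocks. A ten-second vortex is a useful quick screen, though it misses milder phenotypes.

Because synaptojanin loss impairs vesicle recycling, a fatigued neuromuscular junction could hide a seizure. Check how well the DLM follows 100 Hz stimulation in separate flies before interpreting a high threshold as resistance.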